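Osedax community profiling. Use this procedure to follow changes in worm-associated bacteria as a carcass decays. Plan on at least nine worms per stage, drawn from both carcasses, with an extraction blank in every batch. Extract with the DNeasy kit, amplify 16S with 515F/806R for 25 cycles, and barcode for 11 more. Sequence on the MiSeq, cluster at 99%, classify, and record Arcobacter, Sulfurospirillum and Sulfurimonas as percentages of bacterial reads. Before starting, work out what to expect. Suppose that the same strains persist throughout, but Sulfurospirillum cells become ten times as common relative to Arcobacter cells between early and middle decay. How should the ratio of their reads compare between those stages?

Expect the ratio of Sulfurospirillum reads to Arcobacter reads to be about ten times higher in middle decay than in early decay.

Read counts are not cell counts. Each strain yields reads according to how readily it lyses, how many 16S copies it carries and how efficiently it amplifies, so the read ratio at either stage may differ from the cell ratio. However, these biases act approximately as fixed multipliers. With the same strains and the same protocol throughout, the same multiplier applies at both stages and cancels when one ratio is divided by the other.

For example, suppose that Sulfurospirillum yields half as many reads per cell as Arcobacter. A cell ratio rising from 1:10 to 1:1 would appear as a read ratio rising from 1:20 to 1:2. Both read ratios understate Sulfurospirillum, but the change is still tenfold.

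Expressing the counts as percentages does not disturb this, because both genera share a denominator within each sample. A bloom of Sulfurimonas could lower both percentages while leaving their ratio untouched. The Sulfurospirillum percentage alone therefore need not rise tenfold.

Calculate the ratio for each worm, take the geometric mean for each stage, and divide the middle value by the early value. The result should be near ten, with scatter from variation among worms and read sampling, and it measures the change in one genus relative to the other.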